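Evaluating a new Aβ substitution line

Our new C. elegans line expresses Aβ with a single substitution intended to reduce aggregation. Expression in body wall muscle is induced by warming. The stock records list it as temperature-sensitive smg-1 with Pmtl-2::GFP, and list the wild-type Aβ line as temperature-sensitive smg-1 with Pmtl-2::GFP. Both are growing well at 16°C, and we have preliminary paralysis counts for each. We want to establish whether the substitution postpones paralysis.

Begin by reading the markers in the stock records. A comparison can mislead when only one strain carries rol-6(su1006), because Rollers paralyze later than intestinal GFP animals with the same construct. Here both lines carry Pmtl-2::GFP in the same smg-1 background. The existing wild-type Aβ line is the right reference, and a direct comparison is appropriate.

1. Synchronize both lines and raise them at 16°C to the third larval stage. Differences in stage at induction can alter the timing.
2. Set up three populations of each line, totaling over 100 worms per genotype. Separate populations reveal whether one plate is behaving oddly.
3. Transfer everything to 25°C at once, so that the lines receive the same induction.
4. Begin scoring at 12 hours and continue every two hours. GFP lines can start to paralyze early, and a late first count could miss the onset.
5. Graph the fraction not paralyzed over time and find T50, the time to 50% paralysis. This gives a measure that does not depend on choosing one observation time.
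6. Take T50(substitution) minus T50(wild-type Aβ) for that run, with no marker adjustment. Pairing within a run limits the influence of daily changes in conditions.
7. Complete at least three independent runs, because one run cannot show that a difference is reproducible.
8. Immunoblot samples taken about 24 hours after upshift. Add up monomer and oligomer signals across each lane and normalize to loading, since a line that makes less Aβ can also paralyze later.

A consistently positive difference with comparable Aβ levels supports the conclusion that the substitution is protective. Where possible, confirm it in an independently made pair of lines, since integration sites differ between strains.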